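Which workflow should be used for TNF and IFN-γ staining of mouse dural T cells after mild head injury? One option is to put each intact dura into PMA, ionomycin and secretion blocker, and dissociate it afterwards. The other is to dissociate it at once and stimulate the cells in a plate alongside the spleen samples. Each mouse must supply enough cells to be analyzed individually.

Try the intact option first. It gives substantially better overall immune cell viability than stimulating a dural suspension, with the order a likely but unproven cause. Before committing the cohort, run both options on a few matched duras on the same day, sharing reagents and including unstimulated controls.

Incubate intact tissue for 4 hours at 37°C and 5% CO₂ in RPMI containing 10% fetal calf serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and GolgiPlug at 1:1,000. Digest for 30 minutes at 37°C in 1 mL RPMI containing 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Combine the digest with cells remaining in the stimulation medium, stain, and count with beads.

Let absolute live CD4+ numbers and cytokine signal decide. A better percentage without extra live cells suggests that dead cells were merely lost. Use intact tissue if it supplies more live cells with undiminished signal, use either option if they match, and dissociate first if the suspension performs better.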